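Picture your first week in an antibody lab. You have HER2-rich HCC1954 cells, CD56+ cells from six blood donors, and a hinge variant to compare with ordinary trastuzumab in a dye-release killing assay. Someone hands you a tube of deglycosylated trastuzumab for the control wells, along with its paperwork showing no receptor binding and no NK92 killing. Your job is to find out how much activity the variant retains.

Titrate that control tube exactly as you titrate the parent, in every donor. Go from 0.0001 to 1,000 nanograms per milliliter in tenfold steps. Why spend the wells? Because donor cells can detect activity that both tests on the paperwork miss. Expect something like a 200-fold weaker antibody, giving perhaps forty percent of the parent's lysis at the top dose. Those numbers come from a narrow setting, and your titration tells you whether they apply.

Now imagine calling that signal zero. You would shrink the parent's response, and a weak variant might look dead.

Your true zero is effectors and targets with no antibody. Rest the effectors overnight, add five per target, and wait three hours. Take sample minus spontaneous release, divide by maximum minus spontaneous release, and multiply by a hundred. Then subtract the no-antibody lysis.

Fit four-parameter curves and compare log EC50s and maxima donor by donor. If the control is still rising, report its top-dose lysis and its shift at equal lysis. You may call it silent only where it sits on your baseline.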